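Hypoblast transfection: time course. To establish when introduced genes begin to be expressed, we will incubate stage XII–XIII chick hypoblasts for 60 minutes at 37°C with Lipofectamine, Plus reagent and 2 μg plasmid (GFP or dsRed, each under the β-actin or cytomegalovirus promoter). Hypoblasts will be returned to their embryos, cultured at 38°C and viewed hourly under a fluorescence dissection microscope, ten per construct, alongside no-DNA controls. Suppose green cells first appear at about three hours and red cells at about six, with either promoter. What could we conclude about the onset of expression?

Before you can see a cell, the plasmid must reach its nucleus, be transcribed and translated, and the protein must fold, form its chromophore and accumulate above background. Your hourly observations time the end of that whole sequence, so the question is how much of the wait comes after expression has begun.

Here it could be a large share. Common GFP variants mature in tens of minutes to an hour or so, and a dissection microscope needs a good deal of protein to show a cell against yolky tissue. DsRed generally matures more slowly, taking many hours for the original protein, although engineered variants are faster. These delays are as large as the times you want to measure and can readily account for the entire three-hour gap. The pattern points the same way, since the delay follows the reporter whichever promoter drives it, and the same promoter delivered in the same way should start transcribing at about the same time.

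Differences in brightness, filters and autofluorescence between the channels could also shift first detection by an observation or more. The no-DNA controls help establish that the signal is real, but cannot reveal protein that is present and still dark. Likewise, hourly viewing could hide a modest difference between promoters.

You could conclude that both promoters drive expression in the hypoblast by about three hours of culture at the latest, or four hours from first DNA exposure if your clock starts after the incubation. True onset is earlier by an amount this experiment does not measure. The six-hour figure is when dsRed becomes visible, and its expression most likely starts at about the same time as that of GFP. To time onset itself, fix samples at short intervals over the first three hours and detect the reporters by immunostaining, or measure their transcripts with DNase treatment and no-reverse-transcriptase controls to exclude plasmid.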